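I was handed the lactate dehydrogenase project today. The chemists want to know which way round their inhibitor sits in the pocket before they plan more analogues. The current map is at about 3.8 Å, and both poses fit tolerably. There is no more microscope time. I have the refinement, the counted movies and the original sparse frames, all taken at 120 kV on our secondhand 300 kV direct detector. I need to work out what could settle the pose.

Ordinarily I would run focused refinement on the existing movies, but if they were counted by centroid, they already contain misplaced electrons. At 120 kV, broad events have a dim tail, probably backscatter, which shifts the centroid away from the impact. That costs exactly the fine detail I need.

So I should recount first. Moving broad events to their brightest pixels would help, but distributing them evenly should help more. I'll threshold the gain-corrected frames, find connected events, and give every pixel 1/N wherever the area N is five or more. The rest keep their sub-pixel centroids.

Five is borrowed from a single detector model. I'll test it with equal-count maps for each size, holding particles and alignments fixed and looking for a sharp loss of half-map correlation.

Then I'll restart at motion correction. Reusing the old alignments could hide most of the benefit for a protein this small. I can hope for a few tenths of an ångström, with chromatic aberration possibly setting the limit. If both poses still fit, I'll tell the chemists so.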